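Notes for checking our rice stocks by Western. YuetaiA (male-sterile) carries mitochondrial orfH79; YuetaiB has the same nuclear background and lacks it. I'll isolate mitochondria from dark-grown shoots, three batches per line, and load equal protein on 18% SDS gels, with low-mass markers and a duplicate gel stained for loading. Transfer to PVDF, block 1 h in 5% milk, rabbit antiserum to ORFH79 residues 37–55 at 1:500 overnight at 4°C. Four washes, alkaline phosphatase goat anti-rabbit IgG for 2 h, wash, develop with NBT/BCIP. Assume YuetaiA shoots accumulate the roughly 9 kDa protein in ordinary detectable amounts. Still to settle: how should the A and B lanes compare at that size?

Your comparison relies on everything except ORFH79 behaving alike in the two lanes. The shared nuclear background takes care of most host proteins, but the lines have different cytoplasms, so their mitochondria may differ in other proteins or in how cleanly they purify. Equal total protein therefore need not mean exactly equal mitochondrial protein. To fake an absence, though, the B preparations would have to contain very little mitochondrial material. That is unlikely across three batches of identically handled dark-grown shoots, and your stained duplicate would reveal such a gross difference. A modest loading mismatch cannot make B express a gene it lacks.

Cross-reaction is the next consideration, since antiserum at 1:500 may recognise other proteins. Most such bands would appear in both lines and be recognisable as background. To mislead you, one would have to run near 9 kDa and either be strong enough to mask ORFH79 or occur only in A. Neither is particularly likely with an antiserum directed at a short, defined peptide. The related concern that ORFH79 shares sequence with cytochrome oxidase subunit I applies to its N-terminal region, and that subunit runs far higher anyway.

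Transfer loss is an error that would not cancel, because only A has the signal to lose, and the duplicate gel does not report on transfer. Small proteins can pass through a membrane, but nearly all would have to be lost to erase an ordinarily detectable band. An 18% gel and PVDF suit this size, particularly with 0.2 µm pores and a moderate transfer, and the low-mass markers will show whether that region was retained.

You should see a purple band at roughly 9 kDa in all three YuetaiA preparations and no corresponding band in YuetaiB. Any faint bands shared by both are background, and the result should be read as presence versus absence.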